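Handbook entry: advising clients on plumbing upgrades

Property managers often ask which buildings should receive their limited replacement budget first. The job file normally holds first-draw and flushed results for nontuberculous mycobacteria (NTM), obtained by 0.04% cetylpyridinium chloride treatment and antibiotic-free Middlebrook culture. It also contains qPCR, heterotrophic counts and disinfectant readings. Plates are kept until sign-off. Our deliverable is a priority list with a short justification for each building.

1. Read the heterotrophic counts first. Thousands of CFU/mL suggest that many competitors may have survived decontamination. This is only a rule of thumb, so check it against your identifications.
2. Withhold any list based on colony totals, even if qPCR agrees. Idle plumbing can be rich in NTM DNA while over nine tenths of its colonies are something else. Cleaner buildings usually give mostly NTM, so the order can reverse.
3. Subculture at least 10% of each sample's colonies at random, because choosing for variety distorts proportions.
4. Run MALDI-TOF with bead beating, a mycobacterial library and a positive control, since mycobacteria resist ordinary extraction. Check unmatched isolates by sequencing or acid-fast stain.
5. Multiply presumptive CFU/L by NTM isolates over isolates analyzed. Use only that sample's fraction, because selectivity varies with building and flushing.
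6. Rebuild the priorities, showing both counts and the number analyzed so the client can judge the evidence.
7. List buildings with high qPCR and low adjusted counts separately as having compromised cultures. Masked NTM could otherwise cost them a needed upgrade.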